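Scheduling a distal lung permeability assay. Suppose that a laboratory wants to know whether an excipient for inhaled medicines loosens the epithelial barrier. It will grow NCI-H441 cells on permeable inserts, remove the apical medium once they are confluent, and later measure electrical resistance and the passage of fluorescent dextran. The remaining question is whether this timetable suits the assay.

The timetable is suitable. A delayed airlift is useful when type II cells must be built up in primary fetal human alveolar cultures. There, HTII-280+ cells accumulate after the sheet closes and become more numerous under submersion, so early lifting probably leaves fewer. NCI-H441, however, is an established line, and neither resistance nor dextran passage depends on building a type II subpopulation. Extra submerged days would simply lengthen the experiment. Lift at confluence, let the barrier develop on the line's normal schedule, and compare excipient-treated inserts with vehicle controls.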